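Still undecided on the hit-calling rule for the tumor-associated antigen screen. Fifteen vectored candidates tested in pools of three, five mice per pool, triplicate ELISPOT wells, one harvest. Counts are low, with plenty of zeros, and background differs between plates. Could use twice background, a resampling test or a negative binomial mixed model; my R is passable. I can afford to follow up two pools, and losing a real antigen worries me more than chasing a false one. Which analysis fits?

I'd use the negative binomial mixed model to rank the five pools, then follow up the top two regardless of significance. With two slots and misses as your main worry, a cutoff mostly adds ways to lose a real antigen. Twice background is unstable near zero, and resampling triplicates gives very coarse p-values.

Check your harvest date too. With VSV in tumor-bearing mice, self antigen responses can build slowly, so at a pool's reduced dose per vector, a real hit can be undetectable at day 10. If your setup is similar, harvest about 30 days after the last dose, provided controls will survive that long. That timing is a starting point and may not transfer to other antigens or vectors, so check with early and late bleeds.

Use raw well counts, including each mouse's unstimulated wells, without subtracting background. With stim coded 0 or 1, a reasonable start is:

`glmmTMB(count ~ plate + pool:stim + (1 | mouse) + (0 + stim | mouse), family = nbinom2, data = d)`

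Make plate and pool factors, and give every mouse a unique ID. Each pool coefficient is then its log fold increase over background, and the random slope stops triplicates from being treated as independent animals.

I'd fix these rules before looking:

- Rank by model-estimated excess spots per million cells, since fold changes can flatter pools with almost no background.
- Plot each mouse's mean stimulated minus mean unstimulated count, and rerank leaving out one mouse at a time. Break close calls in favor of the pool with more mice above background.
- Skip zero inflation unless simulated residuals in DHARMa show a need, because low negative binomial means already produce many zeros.
- If the model won't converge, try Poisson with the same random effects. Failing that, rank by the average of those per-mouse differences, which will often pick the same two.

If the plates haven't been run, spread each pool's mice across them, keeping each mouse's stimulated and control wells together. Empty vector mice harvested on the same day, if you have them, will expose peptide pools that give spots without vaccination.

Freeze spare splenocytes too, or use any you've kept. Testing them against each antigen's peptides separately can identify the active member without new mice, and gives your third-ranked pool a cheap second chance. Treat the unselected pools as unresolved until their members are tested singly at full dose with a late harvest, since early sampling, dose splitting or competition within a pool can hide a weak antigen.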